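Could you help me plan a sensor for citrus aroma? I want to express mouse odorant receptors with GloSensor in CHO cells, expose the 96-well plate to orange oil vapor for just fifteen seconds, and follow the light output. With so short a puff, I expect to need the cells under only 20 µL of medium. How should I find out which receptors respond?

Your signal arises when vapor dissolves in the medium, activates a receptor and raises cAMP, which brightens the reporter in living cells. A dim well can therefore reflect any of those stages. In HEK293T vapor assays, reducing the medium from 50 to 20 µL cuts the peak by about two thirds, so I would make 50 µL the starting point for CHO cells too. Otherwise you risk discarding useful receptors.

Since your puff may require a shallow layer, settle that before screening. On one plate, give a known responsive receptor the puff at both 20 and 50 µL, with unstimulated blanks at each volume. In parallel wells, add forskolin directly, reaching those same final volumes and one common final concentration. Subtract the matching blanks and compare peaks.

If both responses drop at 20 µL, suspect the cells or reporter and screen at 50 µL. If only the vapor response drops, keep 50 µL while you examine delivery or the receptor. If the vapor response holds, screen with 20 µL in every well.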